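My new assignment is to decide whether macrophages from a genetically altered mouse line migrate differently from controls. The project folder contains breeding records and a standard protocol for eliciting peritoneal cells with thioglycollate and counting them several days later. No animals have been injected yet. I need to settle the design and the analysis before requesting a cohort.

Suppose I follow the folder and the counts match. I still could not say that migration is normal. A late count roughly tracks influx divided by per-cell loss, and poor motility might reduce both. The evidence for that cancellation is thin, but I can look for a hidden defect by measuring departure over a few hours and motility in a dish.

That means four arms. Every mouse gets 1 mL of 4% thioglycollate into the peritoneum. On day 4, I will randomize within genotype to intraperitoneal PBS or lipopolysaccharide (LPS), at 1.25 µg in 250 µL. Four hours afterward, I will collect lavage for absolute numbers of live F4/80-positive macrophages, with eosinophils removed by gating. The PBS arms preserve the original accumulation comparison.

My statistic is Q, the mutant LPS/PBS ratio divided by the control ratio, all from geometric means. I get it by exponentiating the interaction in a genotype-by-treatment model of log counts. Values above 1 would suggest reduced exit. Finding significance in just one genotype would not establish a difference.

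Before ordering, I need a pilot showing a clear wild-type drop with our LPS. It also supplies s, the standard deviation of natural-log counts, for sizing each arm at about 32s²/(ln Q)² for 80% power.

I am booking transwells now so that reassuring counts cannot talk me out of them. About six mice per genotype will supply macrophages never given LPS. Each 5 µm insert gets 100,000 cells in serum-free medium plus 0.5% BSA, over wells with or without 10 ng/mL MCP-1. I will score undersides at 18 hours and analyze each condition without baseline normalization.

An interval for Q excluding 1, backed by transwells, means altered migration. Both assays must meet equivalence margins, which I will fix today, before I write "normal." Otherwise, I will report an inconclusive or assay-specific finding, and follow up any conflict with viability and LPS-induced cytokine measurements.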